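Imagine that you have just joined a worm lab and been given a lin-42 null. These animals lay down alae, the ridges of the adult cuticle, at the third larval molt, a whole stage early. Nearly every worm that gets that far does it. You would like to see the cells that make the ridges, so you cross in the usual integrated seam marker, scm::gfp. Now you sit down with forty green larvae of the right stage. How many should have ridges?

You should expect hardly any. This multicopy marker can almost erase the phenotype while leaving the seam cell number normal. You could not guess that from where it is expressed, because another hypodermal reporter, elt-5::his-24::mCherry, largely spares early alae. Our knowledge here rests on one null allele, so each pairing of mutant and reporter needs its own test. Raise marked and unmarked mutants in parallel, well fed, and score absent, partial and complete alae by DIC at the same molt. If they disagree, take your penetrance from the unmarked worms.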